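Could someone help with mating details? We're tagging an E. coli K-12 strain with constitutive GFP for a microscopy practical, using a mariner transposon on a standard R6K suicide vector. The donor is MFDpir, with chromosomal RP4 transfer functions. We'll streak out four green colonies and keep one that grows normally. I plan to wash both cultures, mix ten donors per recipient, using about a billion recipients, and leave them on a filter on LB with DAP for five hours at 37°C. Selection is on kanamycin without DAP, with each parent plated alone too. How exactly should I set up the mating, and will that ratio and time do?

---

I'd first ask what could give a green, kanamycin-resistant colony without a proper insertion. Surviving donors are unlikely, since MFDpir needs DAP, and washing before selection limits carryover. Spontaneously resistant recipients would not be green, and your parent-only plates will show that background. The R6K vector cannot replicate in an ordinary K-12 recipient lacking pir. MFDpir is also free of the Mu prophage that complicates matings with some older donors. Whole-plasmid integration remains possible, but it would probably still give a usable teaching strain.

Could you get insertions and fail to see them? Brightness can vary with insertion site, and some insertions impair growth, but choosing among four green colonies deals with that. Restriction in the recipient might lower the yield, although you need only a handful of colonies from a billion cells. Five hours could allow some siblings to arise, which hardly matters when you keep one clone. Ten donors per recipient is generous but workable.

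For the setup, grow the donor in LB with 0.3 mM DAP and the plasmid's antibiotic, and the recipient in plain LB. Wash each gently twice in antibiotic-free LB. Combine about ten billion donors with one billion recipients, pellet them, and resuspend in roughly 100 µL of LB with DAP. Put this on a sterile 0.22 or 0.45 µm filter on a well-dried LB plate with DAP, let it soak in, and incubate for five hours at 37°C.

Vortex the filter in 1 mL of LB without DAP, wash once, and spread 100 µL of the neat suspension and of tenfold dilutions down to a thousandfold on LB with 50 µg/mL kanamycin. Treat each parent alone likewise, incubate overnight, and restreak four green colonies on the same medium.

I fully expect your ratio and time to give more colonies than you need, so go ahead as planned.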